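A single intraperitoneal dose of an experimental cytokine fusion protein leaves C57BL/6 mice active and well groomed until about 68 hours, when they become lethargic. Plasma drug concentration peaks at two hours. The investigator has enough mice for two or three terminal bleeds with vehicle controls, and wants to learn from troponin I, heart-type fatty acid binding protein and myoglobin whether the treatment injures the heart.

A marker's concentration reflects recent leakage minus removal. At two hours, leakage may not have begun. By 68 hours, it may have ended, leaving normal blood and a damaged heart. The rise can therefore fall entirely while mice look healthy.

It follows that you should bleed at about 24 hours and again at 48, adding 6–8 hours if possible. Both are needed because labs differ on whether troponin subsides after 36 hours or persists at 48. Check your model with a time course. Routine histology can look normal despite injury, so it offers no dependable backup.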